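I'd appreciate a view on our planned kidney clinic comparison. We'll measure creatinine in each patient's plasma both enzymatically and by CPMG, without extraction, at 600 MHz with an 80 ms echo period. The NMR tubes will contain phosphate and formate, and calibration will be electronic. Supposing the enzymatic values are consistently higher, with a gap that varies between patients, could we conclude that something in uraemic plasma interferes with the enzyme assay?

Before treating either method as the referee, ask whether both see the same population of molecules. One of yours deliberately lets the signals of large molecules decay before it starts listening. Small molecules that attach to them, even briefly, lose signal during that wait, and the loss depends on how much binding each sample allows.

Creatinine is affected in this way by the proteins in kidney patients' plasma. CPMG therefore reads low, and unevenly from person to person. You would see your predicted pattern even with a flawless enzyme assay, and might blame the wrong method.

Because exchange is fast, each creatinine peak is broadened in step with its loss, so the same spectra can provide estimated totals. Record a well-shimmed, protein-free creatinine and formate standard with your buffer, temperature and apodization. For each patient, find how much wider creatinine is at half height than in that standard, and take away formate's widening to allow for the shim. Multiply visible creatinine by about 1 + 0.567 × the net value in Hz. If creatinine were 0.9 Hz wider and formate 0.2 Hz wider, the factor would be about 1.40.

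Use each patient's own factor, and add no separate T₂ correction, which would count the loss twice. Pursue interference if the remaining gap clearly exceeds about 10%.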